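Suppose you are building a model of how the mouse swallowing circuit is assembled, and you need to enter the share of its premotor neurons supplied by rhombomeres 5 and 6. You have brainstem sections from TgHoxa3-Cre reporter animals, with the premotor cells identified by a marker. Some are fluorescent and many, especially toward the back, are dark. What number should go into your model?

Those colors were set in the embryo, wherever Cre switched on the reporter. Your transgene does that in r5 and rostral r6 but skips caudal r6, so your count could understate the share. Use MafB-Cre, which covers both segments completely, and divide labeled premotor cells by all premotor cells in each animal. Before trusting that fraction, exclude late Cre expression and check in embryos that recombination is efficient and reaches the end of r6, using the Egr2-Cre r5 stripe as your landmark. Any excess over TgHoxa3-Cre suggests a caudal r6 contribution your model would have misplaced.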